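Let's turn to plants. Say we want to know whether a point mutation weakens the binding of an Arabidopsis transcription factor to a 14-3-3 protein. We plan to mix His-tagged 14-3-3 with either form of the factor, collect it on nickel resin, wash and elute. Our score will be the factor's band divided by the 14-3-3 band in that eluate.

That denominator is measured after the partners have met, so binding could alter it. On cobalt beads, wild-type E. coli DnaA increases recovery of His-YfdR while weakly binding F46A doesn't, and dividing masks part of their difference. Whether plant proteins on nickel behave similarly is unproven.

So begin with equal 14-3-3 inputs, alone and with the top dose of each factor, and quantify against standards. Unless 14-3-3 recovery clearly matches throughout, subtract each factor's binding to empty resin, compare what remains at equal doses, and present 14-3-3 recovery separately.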